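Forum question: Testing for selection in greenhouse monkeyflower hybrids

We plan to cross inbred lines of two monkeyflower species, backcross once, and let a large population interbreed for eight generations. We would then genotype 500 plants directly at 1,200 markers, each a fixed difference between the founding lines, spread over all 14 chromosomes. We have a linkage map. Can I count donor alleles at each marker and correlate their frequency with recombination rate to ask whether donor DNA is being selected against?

**Best answer:** Yes, counting alleles is the right approach for this design.

The situation that calls for more care is one where software infers ancestry tracts. With Neanderthal ancestry in Europeans, maps made by different programs agree well above several megabases but weakly at tens to hundreds of kilobases, and some correlate negatively with recombination at the finest scales. The suspected reason is that short tracts go unnoticed. People using inferred maps therefore need to compare programs and thresholds at each scale before inferring selection.

Your cross is controlled, and every marker distinguishes the two founders. Each genotype tells you directly whether a plant has zero, one or two donor copies. No tracts are inferred, and a donor allele counts equally whether it sits in a short tract or a long one. There is no ancestry program to compare with another.

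Here is the analysis:

1. At each marker, calculate donor frequency as (2 × donor homozygotes + heterozygotes) / (2 × plants successfully genotyped).
2. Estimate the recombination rate around each marker in cM/Mb, dividing the genetic distance across the surrounding interval by its physical length. Choose intervals wide enough for your linkage map to resolve.
3. If marker spacing is very uneven, average both quantities in equal-width windows so that dense clusters don't dominate.
4. Correlate donor frequency with recombination rate across the genome.
5. Estimate uncertainty by repeating the calculation 14 times, omitting a different chromosome each time, and taking the jackknife standard error. Linked markers drift together, so they are not 1,200 independent observations.

After one backcross, the expected starting donor frequency is 25%. Widespread selection against donor DNA should lower it most where recombination is low, because neutral donor alleles there stay linked to harmful ones for longer. That predicts a positive correlation. Go ahead with your marker counts, and report the correlation with its interval.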